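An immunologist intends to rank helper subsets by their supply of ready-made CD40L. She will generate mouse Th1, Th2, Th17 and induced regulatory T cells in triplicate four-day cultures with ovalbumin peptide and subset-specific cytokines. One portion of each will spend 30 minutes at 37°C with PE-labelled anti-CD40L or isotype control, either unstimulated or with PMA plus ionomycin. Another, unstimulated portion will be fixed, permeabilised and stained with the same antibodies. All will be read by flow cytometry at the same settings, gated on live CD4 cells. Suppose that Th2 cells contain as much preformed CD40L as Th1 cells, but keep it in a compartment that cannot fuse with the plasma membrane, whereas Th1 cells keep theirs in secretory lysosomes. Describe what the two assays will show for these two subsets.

Permeabilisation exposes stored CD40L whichever compartment holds it, whereas antibody incubated with live cells captures only CD40L that reaches the surface. Could Th2 cells simply stimulate or permeabilise poorly? That is unlikely to matter, because PMA and ionomycin bypass the receptor and activate both subsets, and detergent opens their membranes similarly. Thirty minutes also allows little new CD40L to appear.

Intracellular staining will therefore be similar in Th1 and Th2 cells, with both above isotype. In the live assay, both will be low without stimulation. After stimulation, Th1 cells will brighten clearly as their secretory lysosomes fuse, while Th2 cells will remain near their unstimulated level.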